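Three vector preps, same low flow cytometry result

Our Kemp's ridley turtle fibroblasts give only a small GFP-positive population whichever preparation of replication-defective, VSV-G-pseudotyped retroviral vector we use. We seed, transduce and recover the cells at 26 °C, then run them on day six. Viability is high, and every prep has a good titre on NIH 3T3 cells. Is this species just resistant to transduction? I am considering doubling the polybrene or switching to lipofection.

Accepted answer: Healthy but mostly negative cultures are what you get when infection takes place under conditions chosen for the reptile cells. Your titres came from mouse cells at 37 °C, while the turtle cells met the vector eleven degrees cooler. Every prep faced that handicap, so their agreement does not demonstrate resistance.

Keep growing at 26 °C, but do the exposure warm. Under your biosafety level 2 procedures, cover 40% confluent cells in six-well plates with 2 mL per well of half-strength filtered supernatant in complete medium, plus 4–8 µg/mL polybrene. Allow about 16 hours in a humidified 37 °C incubator with 5% CO₂. Refeed, put them back in the cool incubator, and run samples on days three and six.

Sea turtle fibroblasts generally recover from this, although the size of the gain is not well established. To see yours, split one prep across replicate wells at 26, 30 and 37 °C for equal times, with no-vector controls both containing and lacking polybrene. Judge by viable positives that keep multiplying. Extra polybrene risks toxicity, and lipofection tends to reach few of these cells.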